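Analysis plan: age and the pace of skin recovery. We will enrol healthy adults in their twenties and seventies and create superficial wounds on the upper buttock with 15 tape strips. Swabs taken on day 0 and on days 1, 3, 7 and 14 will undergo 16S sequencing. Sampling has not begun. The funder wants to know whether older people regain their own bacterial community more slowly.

The age comparison depends on valid references. Around 15 strips, bacterial DNA becomes undetectable, so a fresh wound swab would mostly reflect contaminants and inflate distances. The surface alone could also understate recovery, because day 14 communities tend to resemble deeper stratum corneum.

We will therefore take the deep baseline at about 10 strips. Evidence is limited and laboratories disagree, so we will first run 16S qPCR after 0, 5, 10 and 15 strips, adopting the deepest level reliably above blanks in both age groups.

On day 0, three separate 2 cm² patches on one buttock will receive 0, 5 and about 10 strips. Each will immediately be swabbed once and must exceed air-exposed blanks. Four patches on the opposite buttock will receive 15 strips without prior swabbing, and each visit will use a new one.

We will calculate weighted UniFrac from every follow-up to that participant's surface and deep baselines. Both trajectories will be modelled by age group, day and their interaction, with participant as a random effect.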